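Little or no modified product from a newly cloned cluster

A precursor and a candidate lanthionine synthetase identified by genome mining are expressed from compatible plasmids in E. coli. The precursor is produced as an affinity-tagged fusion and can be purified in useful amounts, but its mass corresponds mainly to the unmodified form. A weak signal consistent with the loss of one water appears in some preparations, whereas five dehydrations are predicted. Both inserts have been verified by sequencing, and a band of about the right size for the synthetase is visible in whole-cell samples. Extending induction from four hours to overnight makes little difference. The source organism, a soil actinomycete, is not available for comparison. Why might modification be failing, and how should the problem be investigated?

The likeliest cause is poorly folded synthetase, since a whole-cell band does not demonstrate solubility. Compare soluble and pellet fractions first, then work through these possibilities:

1. If it is insoluble, induce at 16 to 18 °C with about 0.1 mM IPTG, and try GroEL/GroES coexpression.

2. A partner may be missing. LanB dehydratases use glutamyl-tRNA, and actinomycete versions often handle the E. coli one poorly, so coexpress an actinomycete glutamate tRNA and its synthetase. They also need LanC for cyclization.

3. The fusion may obstruct leader recognition, or the leader may be misannotated. Try a small His tag and recheck the start codons and precursor pairing.

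Follow each change by intact mass. If none helps, express the whole cluster in Streptomyces lividans or S. albus.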